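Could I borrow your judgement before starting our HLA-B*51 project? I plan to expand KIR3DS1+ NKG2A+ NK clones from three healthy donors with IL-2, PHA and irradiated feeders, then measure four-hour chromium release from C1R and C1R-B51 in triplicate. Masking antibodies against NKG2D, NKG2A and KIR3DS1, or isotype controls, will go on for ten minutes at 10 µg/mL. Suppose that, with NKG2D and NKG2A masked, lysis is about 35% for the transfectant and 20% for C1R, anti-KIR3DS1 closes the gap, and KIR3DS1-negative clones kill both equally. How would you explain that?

Let's follow the chromium. We load it into targets, wash away the excess, and count what escapes into the supernatant, while some stays in survivors and debris. The lines may load or leak differently, so each needs its own spontaneous and maximum release. Could one simply be more fragile? It would have to yield fifteen extra points of lysis, yet KIR3DS1-negative clones kill both equally and masking one receptor removes the gap. That leaves little room for a labelling or fragility artefact.

One step upstream, release requires an NK cell to fire. With NKG2A masked, we have largely removed inhibition through HLA-E, and masking NKG2D lowers the background activation. The remaining 20% plausibly comes from other activating receptors, with KIR3DS1 supplying the extra killing.

What is KIR3DS1 touching, though? It binds HLA-F strongly, and B-cell lines can display HLA-F, so a difference between our targets could give this pattern. However, they share a parent, and whatever HLA-F they have in common contributes to both. The transfectant would need enough extra to explain the entire gap. That is possible through clonal drift or an effect of the added heavy chain, but nothing here points to it. If anti-KIR3DS1 leaves parental lysis near 20%, the baseline HLA-F is doing little. Meanwhile, B*51 is the difference we deliberately introduced, and it carries Bw4 with isoleucine 80, a plausible ligand motif for this close relative of KIR3DL1.

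We would therefore read the result as KIR3DS1-mediated activation in response to HLA-B*51 on the target, adding about fifteen points of lysis once the competing signals are masked. The plan can go ahead. Killing alone doesn't demonstrate direct binding, and staining both lines for HLA-F would be a simple way to support that stronger claim, but B*51-dependent recognition is the likeliest explanation.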